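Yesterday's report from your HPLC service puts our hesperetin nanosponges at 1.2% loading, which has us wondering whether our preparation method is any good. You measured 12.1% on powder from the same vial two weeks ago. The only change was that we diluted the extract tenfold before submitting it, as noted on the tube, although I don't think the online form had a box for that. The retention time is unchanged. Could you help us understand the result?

The tenfold dilution was almost certainly left out of our calculation. Multiplying 1.2% by ten gives 12%, which matches the earlier 12.1%, so this result gives you no reason to doubt your preparation. The unchanged retention time also fits with the same compound being measured at a lower concentration.

If the form had nowhere to enter the dilution, your note on the tube may never have reached the calculation. I'm sorry for the worry. I haven't yet checked the run record, so these are the steps to confirm it.

1. We need to check the dilution factor used yesterday. If it was 1, we can recalculate and reissue the report without a new sample.

2. The raw peak area should be about a tenth of the earlier one, assuming the same powder mass, extraction volume and injection volume. It should also lie within the calibration range. If it falls below, we should run a less diluted aliquot.

3. If the factor was already applied, the next step is a fresh extract, run both neat and diluted, to separate a dilution error from poor extraction.

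Please keep any remaining extract cold and dark until the report is corrected. For future submissions, adding "diluted 10x" to the sample name will carry it into the run record.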